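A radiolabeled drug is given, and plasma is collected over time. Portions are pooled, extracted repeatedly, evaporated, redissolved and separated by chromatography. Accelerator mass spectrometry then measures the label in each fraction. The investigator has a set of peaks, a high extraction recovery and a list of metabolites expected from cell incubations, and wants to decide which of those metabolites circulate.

Let plasma contain amounts H of a hydroxylated metabolite and D of the N-desmethyl metabolite. Suppose preparation converts a fraction f of the first into the second, with the label retained, as when an N-hydroxymethyl group sheds unlabeled formaldehyde. Ignoring other losses:

Observed H = (1 − f)H

Observed D = D + fH

These sum to H + D for every f, so recovery cannot reveal conversion. As f approaches one, the first peak vanishes and no unexpected peak appears. Any detector applied to that extract inherits the same f.

To distinguish absence from conversion, we must therefore reduce f. Thaw untouched aliquots covering the profiled times, perform one cold protein precipitation without evaporation, and promptly run high-resolution LC-MS alongside the processed extract. Seek parent plus 15.995 Da and minus 14.016 Da, verify retention and fragmentation, and compare metabolite-to-parent ratios.

A metabolite seen only in fresh aliquots circulates, but remains unquantified because LC-MS responses differ between compounds. Observed D is then a possible sum. Too little evidence exists to assume a typical f.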